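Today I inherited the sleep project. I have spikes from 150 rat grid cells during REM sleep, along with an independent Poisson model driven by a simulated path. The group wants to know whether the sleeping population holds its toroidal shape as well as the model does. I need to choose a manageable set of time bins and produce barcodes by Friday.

A quick random sample could make me wrongly announce that sleep degrades the torus. During foraging, random bins obscure recorded tori and favor Poisson ones, while the busiest bins reverse that. This isn't established for sleep, so I'll test it.

I'll run equally sized random and highest-activity subsets of both datasets through one pipeline. I'll also run both selections on a control whose rates share a rectified, mean-one cosine sum as a multiplier, using my REM spectral peaks. All six results go to the group, especially if the winner changes.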